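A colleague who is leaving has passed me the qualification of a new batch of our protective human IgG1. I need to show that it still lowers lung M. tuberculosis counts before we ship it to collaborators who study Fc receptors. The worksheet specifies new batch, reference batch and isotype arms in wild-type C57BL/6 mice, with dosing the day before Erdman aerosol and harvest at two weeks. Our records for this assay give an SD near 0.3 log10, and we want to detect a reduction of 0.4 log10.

Is there any reason to change the inherited date? There would be if the recipients had human Fcγ receptors in place of mouse ones. Such animals can show lower lung burdens than wild-type mice at two weeks without treatment, then draw level at about four. Protection may be harder to detect against that low early baseline. In that setting I would aim for three weeks and dose again on day 10, still ahead of the anti-human response expected at four to five weeks.

The worksheet specifies wild-type C57BL/6, however, and our records come from the same assay. Neither the human antibody nor our collaborators' interests alter how infection develops in the controls. I will keep the two-week harvest and proceed as written.

1. I will calculate group size for 80% power as 16 × (SD/difference)². Our existing SD applies, so 16 × (0.3/0.4)² gives nine mice per arm. Ordering ten allows five of each sex.

2. I will randomize within sex, give each arm its assigned antibody on day −1, and put all three arms through the same aerosol run.

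3. On day 14, I will collect lungs, plate serial dilutions, and have the colonies counted under coded labels. Spleens may have no detectable bacteria this early, so the decision will rest on lungs.

4. I will check that isotype counts are far enough above the detection limit for a 0.4 log10 fall to be measurable. Any undetectable values will be treated as left-censored in a Tobit model.

5. I will estimate each batch's reduction in mean log10 counts against the isotype arm, with confidence intervals. The reference batch will tell me whether the assay behaved normally, and the new batch's comparison will tell me whether it protects.

The order can go in today for thirty mice on the existing schedule.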